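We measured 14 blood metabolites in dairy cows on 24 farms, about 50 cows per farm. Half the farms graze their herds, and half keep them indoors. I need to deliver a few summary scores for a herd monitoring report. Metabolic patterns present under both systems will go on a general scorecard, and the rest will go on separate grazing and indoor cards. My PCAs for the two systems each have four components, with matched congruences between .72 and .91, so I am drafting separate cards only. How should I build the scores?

Going straight to separate cards could discard scores that work in both systems. Separate PCAs absorb their own noise, so even identical components often miss the customary .95 congruence, however well rotated.

First standardize within farms and fit all farms jointly by common and cluster-specific simultaneous component analysis, with the two systems as clusters. Force zero, one, two, three and then all four components to have identical loadings. Keep as many common as you can before explained variance drops sharply. Their scores belong on the general card, but compare neighboring solutions, because merely similar patterns can pass as common.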